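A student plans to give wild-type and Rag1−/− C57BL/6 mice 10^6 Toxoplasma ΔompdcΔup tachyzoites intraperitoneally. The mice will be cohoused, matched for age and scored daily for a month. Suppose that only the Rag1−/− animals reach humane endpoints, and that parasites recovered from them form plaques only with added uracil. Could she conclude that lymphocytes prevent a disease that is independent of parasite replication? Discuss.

**Model answer.** The argument declares a process irrelevant because it has supposedly been abolished, yet never measures what is left. When suppression is partial and the system is sensitive, the remainder can drive an outcome that is then assigned elsewhere. In the retina, light responses that survive receptor blockers can be attributed to a separate photopigment when the block is probably just incomplete.

Here the block is uracil dependence, and the sensitive system is a host without adaptive immunity. Reculture excludes reversion, but three or four doublings in twelve days are too slow for a plaque assay. That is enough to raise the burden tenfold, as happens in Rag1−/− mice before they succumb on days 14–21. She would be dismissing replication while it was occurring.

An auxotroph can thus multiply in vivo with its defect intact, probably on traces of host nutrient. She should measure parasites per vacuole at 32 hours, at zero and 0.25–512 µM uracil, alongside the reportedly tolerated cps1-1. Onset near 1 µM, against 32 µM, means that she should assume slow replication. She should count free parasites and infected cells through day 12, and test her hypothesis with the more stringent strain.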